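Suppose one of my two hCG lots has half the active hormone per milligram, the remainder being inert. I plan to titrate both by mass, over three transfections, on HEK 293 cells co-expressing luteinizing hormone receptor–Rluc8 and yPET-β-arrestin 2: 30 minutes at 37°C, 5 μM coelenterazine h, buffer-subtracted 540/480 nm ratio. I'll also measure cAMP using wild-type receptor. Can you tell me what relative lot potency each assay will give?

The obvious reading is that the weaker lot will have half the potency in both assays, needing twice the mass for the same response and reaching the same maximum.

The luciferase fusion could alter receptor expression or coupling and shift the BRET curves. To distort the comparison, though, it would have to treat the lots differently. They contain the same active hormone and meet the same receptor, so any shift cancels in the ratio. Likewise, amplification will probably give cAMP much lower EC50 values than arrestin recruitment, but equally for both lots.

The obvious reading holds: expect parallel curves, a twofold higher EC50 by mass and a relative potency of about 0.5 in each assay.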